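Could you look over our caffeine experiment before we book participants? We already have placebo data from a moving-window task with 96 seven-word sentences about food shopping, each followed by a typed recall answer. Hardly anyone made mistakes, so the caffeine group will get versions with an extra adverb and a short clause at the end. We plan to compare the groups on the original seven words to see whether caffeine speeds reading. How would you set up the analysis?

Words in a moving window can be read about 25% faster simply because their sentence has been lengthened. This can happen when most additions come later and every trial tests memory. Your design could therefore show a large caffeine benefit even if caffeine does nothing. Here is what I would do.

1. Recruit both arms afresh, randomize the drink, and give everyone the extended sentences. This matters most, because restricting analysis to the original words does not make the old placebo data comparable.
2. Use the same 96 trials, any fillers, and the same mix of questions in both arms.
3. Fit log(RT) ~ drink * trial + (1 | participant) + (1 | item), with standardized trial and whichever random slopes the data support. Code placebo −0.5 and caffeine +0.5. The drink coefficient b corresponds to a change of 100 × (exp(b) − 1) percent.
4. If resources allow, cross drink with randomly assigned sentence length, since the speedup's size is not firmly established. Confirm any length effect after dropping the old last word and the word following the adverb.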